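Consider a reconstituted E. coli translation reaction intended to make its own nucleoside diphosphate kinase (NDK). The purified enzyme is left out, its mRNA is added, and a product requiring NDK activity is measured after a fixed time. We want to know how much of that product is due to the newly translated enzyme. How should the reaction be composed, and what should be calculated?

A hasty calculation would assign all the product to new NDK, assuming that an enzyme not added is an enzyme not present. While substrate is plentiful and the response is linear, the signal is really

S = N + T + P + R,

where N comes from new enzyme, and T, P and R come from activity in trigger factor, the other proteins and the ribosomes. Withholding purified NDK removes none of the last three terms, and traces of enzyme can convert substantial substrate.

Repurifying everything seems the answer, but trigger factor preparations can carry high NDK-like activity that stringent repurification does not reduce. Any batch should therefore be treated as a possible carrier. Since peptide synthesis does not need this chaperone, we can set T to zero by omitting it, whatever the contaminant's identity.

Two successive affinity columns in stringent buffer lower P, and washing the ribosomes with salt and detergent lowers R. Neither is assured of reaching zero, so a reaction without NDK mRNA supplies the estimate B = P + R.

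Thus omit trigger factor, clean the other components, and report N = S − B.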